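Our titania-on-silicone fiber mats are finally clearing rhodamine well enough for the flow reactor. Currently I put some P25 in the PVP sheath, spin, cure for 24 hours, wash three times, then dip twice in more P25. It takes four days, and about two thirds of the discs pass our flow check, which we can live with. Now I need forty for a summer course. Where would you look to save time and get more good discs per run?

I'd start with the cure. If it's Sylgard 184 or similar, two hours at 100 °C may replace the 24, provided a washed scrap stays fibrous and isn't tacky.

Next, try omitting P25 from the sheath, since much probably washes away with the PVP and it can destabilize spinning. Particles touching uncured silicone may also let fibers merge on washing, blocking flow. That's uncertain for titania, so compare washed mats spun with and without it. Compare one dip with two as well, because the second may block pores. Keep each change only if rhodamine clearance holds.

For yield, check flow before and after dipping on one batch. Early failures suggest uneven thickness, pinholes or fused fibers. For the first two, rotate the collector and select discs by weight. Later failures suggest clogging, so dilute and sonicate the dip.

Process the discs together, and plan on about seventy to cover forty plus spares at your present yield.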